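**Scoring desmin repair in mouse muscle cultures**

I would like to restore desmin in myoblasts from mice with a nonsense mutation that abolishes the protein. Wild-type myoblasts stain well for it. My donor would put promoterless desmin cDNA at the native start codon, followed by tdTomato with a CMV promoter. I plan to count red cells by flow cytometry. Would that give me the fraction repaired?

**Best answer**

Red cells arise wherever CMV drives tdTomato, whereas desmin needs a separate transcript from the native promoter. In patient T cells edited at SH2D1A, a comparable EFS-GFP donor lights up around half the cells without restoring the missing protein, SAP. If that carries over to myoblasts, your count would overstate repair.

Pilot the donor in mutant cells with and without nuclease, including wild-type and unedited controls. Around day five, measure tdTomato and stained desmin together. Keep the design if the fractions match, need nuclease and show wild-type desmin levels. If redness is similar without nuclease, remeasure later.

If red cells lack desmin, sort them for digital PCR, with one primer beyond the homology arm and one in the cDNA. Scarce junctions mean the targeting needs fixing. If they are plentiful, first try desmin-P2A-tdTomato without CMV, giving one shared transcript.

**Comment:** How safe a bet is P2A, and what if it doesn't help?

**Reply:** It works at SH2D1A, but I can't promise that for desmin, so restain. If desmin is still missing, stop counting red as repaired and judge further redesigns by desmin staining.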